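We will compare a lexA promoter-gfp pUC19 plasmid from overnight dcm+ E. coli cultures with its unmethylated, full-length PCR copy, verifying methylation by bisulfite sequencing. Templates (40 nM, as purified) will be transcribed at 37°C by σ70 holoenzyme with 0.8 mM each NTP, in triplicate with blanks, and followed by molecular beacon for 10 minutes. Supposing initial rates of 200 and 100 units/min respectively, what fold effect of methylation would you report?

The rates give a ratio of 200/100 = 2, but assigning it to methylation requires templates that are otherwise equivalent. PCR does more than erase methyl groups. It also replaces a closed, negatively supercoiled circle with a linear molecule under no torsional strain. Using both as purified preserves that difference, which neither equal concentrations nor bisulfite sequencing addresses.

Negative supercoiling helps σ70 holoenzyme melt a promoter and commonly changes transcription severalfold, with the size and direction depending on the promoter. Only a twofold effect is needed to explain this entire result. Variation in supercoiling between dcm+ and dcm− strains would probably be a smaller concern, and no such comparison is being made here. The contrast is between supercoiled and fully relaxed DNA. Plasmid from overnight cultures may be somewhat less supercoiled than plasmid from growing cells, but it remains far from relaxed.

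PCR also removes Dam methylation at GATC sites, which bisulfite sequencing does not report. This is less likely to matter unless a site lies in a region contacted by polymerase, but it is another reason that the comparison does not isolate Dcm.

A cleaner experiment would split one unmethylated template preparation, treat half with Dcm and S-adenosylmethionine, mock-treat the rest, and purify both identically. Alternatively, plasmids from isogenic dcm+ and dcm− strains could be cut at the same site away from the reporter, or compared as circles after confirming matched supercoiling on a chloroquine gel.

No fold effect of methylation should be reported from these data. They show that the plasmid gives twice the initial rate of its linear PCR copy, and topology could readily account for all of that difference. The methylation effect could be positive, negative or absent, and measuring it requires templates of matched topology.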